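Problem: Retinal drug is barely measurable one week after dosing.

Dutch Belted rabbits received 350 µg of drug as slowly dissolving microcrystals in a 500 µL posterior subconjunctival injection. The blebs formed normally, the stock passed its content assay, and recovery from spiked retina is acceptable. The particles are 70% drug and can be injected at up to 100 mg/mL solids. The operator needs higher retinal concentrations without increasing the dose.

Remove saline while keeping the dose. A concentrated deposit can supply the retina with several times more drug. Enlarging the bleb for better scleral coverage can backfire, possibly by increasing washout through conjunctival blood and lymph.

Calculate the lowest volume as dose ÷ (drug fraction × maximum solids concentration), here 350 ÷ (0.7 × 100) = 5 µL. Check that the needle consistently delivers the whole dose, and record reflux. This remedy has limited supporting evidence, so confirm it against the original volume with matched drug and excipient masses.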